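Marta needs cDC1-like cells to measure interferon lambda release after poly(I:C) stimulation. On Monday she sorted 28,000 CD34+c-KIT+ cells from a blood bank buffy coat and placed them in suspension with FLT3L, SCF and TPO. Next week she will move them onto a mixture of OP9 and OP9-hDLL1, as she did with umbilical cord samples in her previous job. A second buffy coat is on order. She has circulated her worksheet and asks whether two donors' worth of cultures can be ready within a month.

Review: The schedule assumes that these progenitors will behave like cord cells. A buffy coat comes from a non-mobilized adult, whose progenitors may barely increase without feeders and often have little margin for loss. Moving them to OP9-only stroma may not rescue the yield.

Two changes matter most. Marta should drop the suspension week, and she should swap parental OP9 for human bone marrow mesenchymal stromal cells (MSCs), keeping OP9-hDLL1 for its Notch ligand. That combination can expand the input about a hundredfold. It gives something like ten times as many live cells as the two mouse lines, and proportionally more look like cDC1s.

For the second donor, she should prepare feeders the day before sorting. After harvesting with 0.05% trypsin, she should irradiate MSCs with 16 Gy and OP9-hDLL1 with 30 Gy, then mix them 3:1, at 2,250 plus 750 cells per well of a round-bottom 96-well plate. The medium is IMDM, 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.

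Twenty-four hours later, she should wash off floating feeders gently and seed 1,000 CD3−CD19−CD34+c-KIT+ cells per well. They need FLT3L at 100 ng/mL, GM-CSF, SCF and TPO each at 5 ng/mL, IL-7 at 1 ng/mL and M-CSF at 0.5 ng/mL. A half change with fresh cytokines is due every six or seven days.

That run should serve as her pilot, with harvests across days 14 to 21 and a few wells on her old stroma. The advantage rests on one group's work, and other labs' findings differ, including success on serum-free OP9.

She can then divide the cells her assay needs by the product of XCR1+CLEC9A+ yield per progenitor and sort recovery, and seed one well per thousand progenitors. Before stimulation she must sort on those markers, since cDC2-like cells and CD141-bright CD14+ cells will also be present.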